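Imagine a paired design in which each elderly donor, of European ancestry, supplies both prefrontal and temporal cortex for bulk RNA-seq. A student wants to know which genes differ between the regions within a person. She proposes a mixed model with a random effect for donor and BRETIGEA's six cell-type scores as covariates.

**1. Does pairing make all six scores safe to use?**

No. Pairing controls for donor differences, but cannot repair a poor measurement. In both regions of the aged brain, oligodendrocyte progenitor (OPC) markers have a median correlation near 0.1, while other sets lie around 0.4–0.8. The OPC value varies with marker choice, yet looks as respectable as its neighbours.

**2. What would justify including it?**

Working within each region, she should obtain median pairwise Pearson correlations for every type's top 100 markers and for expression-matched random genes. She should then generate 100 composition estimates, each from a random 25 of every type's top 250 markers, and correlate them. OPCs need marker correlations of approximately 0.4, far above random, plus repeatability comparable to the other types.

**3. If OPCs fail, does that mean the markers identify the wrong cells?**

It does not. Poor markers and nearly constant OPC abundance are both untested possibilities. Her decision is the same under either: retain the donor effect and adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells.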